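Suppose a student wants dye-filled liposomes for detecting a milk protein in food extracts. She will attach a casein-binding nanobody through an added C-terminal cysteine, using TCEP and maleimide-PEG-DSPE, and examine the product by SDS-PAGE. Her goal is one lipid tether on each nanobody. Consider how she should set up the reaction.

1. What is the usual approach, and its weakness? Fifteen minutes of room-temperature TCEP followed by 8 mol% maleimide can give an overly heavy conjugate, probably through extra lipids attaching at the opened internal disulfide.

2. Will her nanobody do this? It may not. The effect is known only qualitatively, for one other nanobody, so she should compare mild and harsh preparations beside free protein.

3. Where should she start? She should reduce for 5 minutes at room temperature or 15 on ice, and use 4 mol% each of maleimide-PEG-DSPE and methoxy-PEG-DSPE.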